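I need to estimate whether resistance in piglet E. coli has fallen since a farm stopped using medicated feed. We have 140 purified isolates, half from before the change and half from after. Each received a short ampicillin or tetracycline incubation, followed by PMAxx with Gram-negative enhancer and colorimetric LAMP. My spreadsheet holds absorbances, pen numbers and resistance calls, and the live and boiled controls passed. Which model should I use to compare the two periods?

Before fitting anything, check whether a known resistant strain keeps its signal after ampicillin followed by your dye mixture. With enhancer present, ampicillin-exposed resistant cells can admit enough PMAxx to look heat-killed. That would understate resistance in both periods and could hide a real decline. Your live and boiled controls never met the drug, so they cannot reveal this.

1. For each antibiotic, prepare known resistant and susceptible strains at roughly 10^7 CFU/mL. Incubate them for 30 minutes at 37°C with and without a final 16 µg/mL ampicillin or 8 µg/mL tetracycline.
2. Divide every suspension among no dye, 25 µM PMAxx, and PMAxx with 1× enhancer. Hold for 10 minutes in the dark and illuminate for 10 minutes on ice. Carry heat-killed and no-template controls too.
3. Run LAMP and compute (sample − blank)/(no-template control − blank). A positive exceeds the no-template mean plus two standard deviations on that scale.
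4. Adopt whichever treatment leaves exposed resistant cells near the live signal and turns exposed susceptible cells negative. Expect dye alone for ampicillin. Tetracycline will probably need the enhancer, without which susceptible cells can look resistant.
5. Verify by qPCR, taking ΔCt as Ct with dye minus Ct without. Exposed resistant cells should match live controls, and susceptible cells should score higher.
6. Mark your existing ampicillin negatives "indeterminate." Retest under the chosen conditions, with both exposed control strains in every run. If either fails, that run is also indeterminate and needs repeating. Confirm these isolates, and a selection of the others, by broth microdilution.

These expectations rest on very few strains and may vary with resistance mechanism. Even suitable conditions give occasional wrong calls, so treat yours as presumptive until locally validated. Then fit a logistic model for each drug, with period as a predictor and pen as a random effect.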